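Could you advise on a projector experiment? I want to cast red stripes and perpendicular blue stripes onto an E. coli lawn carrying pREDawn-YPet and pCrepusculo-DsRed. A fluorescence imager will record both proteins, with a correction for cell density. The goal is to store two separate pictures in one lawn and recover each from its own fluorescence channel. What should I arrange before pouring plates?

Switch to pREDusk first, or your red stripes may show up in the DsRed picture. In strain CmpX13, your present pair yields less DsRed per OD where red is absent, for reasons not yet settled, so anticipate that on agar too. Inverter-free pREDusk gives separate channels provided blue stays moderate. Red will switch YPet off, so invert that mask and expect roughly sevenfold less peak signal. Project a test checkerboard crossing red and blue intensities from zero to your maximum, and image both reporters. Use pREDusk unless you need the brightness and pREDawn passes that test in triplicate.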